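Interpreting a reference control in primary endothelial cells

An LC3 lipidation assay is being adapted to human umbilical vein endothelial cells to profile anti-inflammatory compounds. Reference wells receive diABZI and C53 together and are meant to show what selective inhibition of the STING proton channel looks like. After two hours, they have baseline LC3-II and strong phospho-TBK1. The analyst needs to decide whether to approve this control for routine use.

Possible cause: These wells may represent a transport defect. When C53 arrives with the agonist, STING can collect in pre-Golgi puncta and miss the vesicles where most LC3 is lipidated. The puncta still activate TBK1, making the inhibition look selective. Pretreatment is no remedy, as C53 alone produces similar puncta.

Diagnosis: Compare STING and Golgin97 staining with and without C53. Evidence for the defect is mixed across laboratories and covers few cell types, so establish whether it occurs in endothelium.

Correction: Delay C53 until STING has reached the Golgi. To find that time, fix diABZI-only cells at half-hour intervals from 0 to 120 minutes and calculate the fraction of each cell's STING intensity overlapping Golgin97. Dose when this fraction is highest and LC3 puncta are still absent. Keep the drug present until lysis, two hours after diABZI. Run each compound alone and the original mixture for comparison.

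Acceptance: Approve the revised control if lipidation is suppressed, phospho-TBK1 persists and confocal images show both Golgi entry and exit. Confirm channel block by the loss of bright lyso-pHluorin puncta at 60–120 minutes.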